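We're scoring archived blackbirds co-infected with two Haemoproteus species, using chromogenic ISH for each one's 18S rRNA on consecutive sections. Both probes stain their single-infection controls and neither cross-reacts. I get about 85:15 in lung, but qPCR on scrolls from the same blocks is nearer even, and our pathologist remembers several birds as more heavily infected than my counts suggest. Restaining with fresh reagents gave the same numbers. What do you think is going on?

My best bet is that ISH is missing part of the minority species, which would explain both the skew and the low totals. Your controls show that each probe stains, but not what fraction of its target it finds.

For every bird, run a genus-wide probe between the two specific probes on consecutive sections, with an H&E. Include the single-infection controls to estimate each probe's sensitivity. In matching areas, the specific counts (A and B) should add up to the genus count (G), within the variation between repeat genus sections. A shortfall implicates a specific probe or a third species, while all three falling below what H&E predicts suggests poor RNA or pretreatment. If everything agrees, look at the qPCR.

1. One probe may be less sensitive, perhaps because rRNA folding hides its site, so it drops out first as archival RNA degrades. Titrate proteinase K, probe concentration and development time on a co-infected block, rechecking cross-reactivity.
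2. That species may be present as stages with little rRNA, or as a variant with a probe mismatch. Sequence the target, and add probes to other sites or use tyramide amplification.
3. The methods may be counting different things. One meront contains many genomes, and target copy number or amplification efficiency may differ. Score meronts separately and check both standard curves.

Meanwhile, look on your existing slides for unstained, pigmented gametocytes. Polarized light helps, though formalin pigment also shines.

Hold off on 85:15, and report any shortfall as unassigned, since splitting it proportionally favours the better-detected species. Assuming just two species, equally detected by the genus probe, the first one's share lies between A/G and 1 − B/G.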